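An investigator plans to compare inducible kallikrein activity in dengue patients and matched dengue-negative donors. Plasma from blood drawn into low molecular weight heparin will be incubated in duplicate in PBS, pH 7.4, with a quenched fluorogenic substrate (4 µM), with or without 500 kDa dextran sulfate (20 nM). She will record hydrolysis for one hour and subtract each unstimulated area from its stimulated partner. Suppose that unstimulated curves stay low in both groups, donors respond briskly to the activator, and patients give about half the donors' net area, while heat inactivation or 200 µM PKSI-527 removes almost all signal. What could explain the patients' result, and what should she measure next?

A prekallikrein molecule circulates bound to high molecular weight kininogen until factor XIIa cleaves it. Within minutes, the resulting kallikrein is largely captured by C1 inhibitor or alpha-2-macroglobulin. Molecules activated during illness are therefore unavailable to dextran sulfate, and low unstimulated curves are compatible with earlier activation.

The same depletion could occur after collection, because heparin does not reliably block contact activation and chilling encourages it. However, halving the response would require substantially different handling of patient samples, which is unlikely if both groups are processed promptly at room temperature. Heparin could also compete with the activator or assist antithrombin, but both groups receive it and donors respond briskly. Sensitivity to heat and PKSI-527 supports kallikrein as the source of the signal.

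The patients most likely have a real reduction in inducible kallikrein activity. Prior contact activation with consumption is the leading explanation, although reduced liver synthesis, plasma leakage or increased inhibition could contribute. She should next measure prekallikrein, factor XII, intact and cleaved kininogen, C1 inhibitor and kallikrein–C1 inhibitor complexes, with albumin for comparison, collecting the cleavage samples into protease inhibitors. Depleted precursors with increased cleavage products and complexes would support consumption, whereas low precursors alone would favour reduced synthesis or loss.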